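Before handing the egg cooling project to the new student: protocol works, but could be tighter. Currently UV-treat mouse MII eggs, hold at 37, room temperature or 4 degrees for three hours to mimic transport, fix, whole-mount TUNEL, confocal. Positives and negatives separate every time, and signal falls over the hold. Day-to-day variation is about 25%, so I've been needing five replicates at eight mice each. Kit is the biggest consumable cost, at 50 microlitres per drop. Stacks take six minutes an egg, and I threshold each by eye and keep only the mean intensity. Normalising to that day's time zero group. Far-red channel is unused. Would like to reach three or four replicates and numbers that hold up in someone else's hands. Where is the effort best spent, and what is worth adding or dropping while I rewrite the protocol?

Spend the effort on analysis and day-to-day variation, plus one check that the falling signal means repair.

- Replace thresholding by eye with a Fiji macro that masks chromosomes on the DNA channel. Save background-subtracted mean, integrated intensity, volume and shape, and test it on existing stacks.
- Standardise the UV. Measure the dose, and fix lamp warm-up, distance, drop volume and time to fixation. Log actual hold temperatures too.
- Pool eggs, randomise them across groups, and stain each replicate with one master mix. Keep time zero, but analyse log intensities with day as a block, so one noisy reference group doesn't distort everything.
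- Try 10 to 20 microlitres of reaction mix under oil or in a humidified Terasaki plate, checking once against 50.
- Crop stacks to the chromosomes at about 1 micrometre steps, with fixed settings, aiming for a minute or two per egg.

Put tubulin in far-red, since cooling disassembles spindles. In nocodazole, damaged MI chromosomes become disorganised and lose TUNEL signal despite persisting breaks, probably through poor enzyme access. Cooled MII eggs may or may not do likewise, so compare chromosome structure and run comets once on irradiated eggs before and after each hold. If tails persist as TUNEL falls, use comets for that comparison. Keep unirradiated and no-enzyme controls, though they won't reveal this, with just a few eggs for DNase.

Recalculate power from the reanalysed data before promising three replicates. Going from five to three needs variation down from 25% to roughly 19% just to match precision, so four is the safer plan. Finally, have the student run one split batch alongside you, which will expose whatever the protocol leaves unsaid.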